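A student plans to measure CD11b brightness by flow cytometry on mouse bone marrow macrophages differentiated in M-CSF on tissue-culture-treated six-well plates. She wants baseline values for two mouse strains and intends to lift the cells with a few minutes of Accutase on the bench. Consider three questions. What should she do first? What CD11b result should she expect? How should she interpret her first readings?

She should first compare her Accutase harvest with parallel wells given EDTA for 15 minutes on ice and then scraped. The comparison should include replicates, yield, viability, and every marker she will quantify, within matched live-cell gates.

What should she expect? Her CD11b signal may be affected, even by a short, unwarmed digestion. In GM-CSF macrophages on treated dishes, 5 minutes at room temperature plus 10 at 37°C shifts CD11b somewhat, while 10 minutes at room temperature and gentle scraping leaves it comparable to EDTA, although F4/80 still differs moderately. That remedy cannot be assumed for M-CSF cells. Three minutes at room temperature does spare their CD11b on untreated dishes, but changing plastic also changes the cells.

How should she interpret the readings? A difference larger than replicate variation means the value depends on the harvest. It does not say which value is correct, as scraping in EDTA is itself harsh. If the harvests agree, she should keep Accutase. If they disagree, she should compare the strains under both and rely on differences that hold in each.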